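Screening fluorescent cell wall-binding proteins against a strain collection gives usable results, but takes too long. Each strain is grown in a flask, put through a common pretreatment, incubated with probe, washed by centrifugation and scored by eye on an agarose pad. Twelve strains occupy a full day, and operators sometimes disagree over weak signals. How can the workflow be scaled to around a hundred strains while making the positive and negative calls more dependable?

Move the assay into 96-well plates and read it by flow cytometry, keeping microscopy for borderline strains.

1. Grow 1 mL cultures in deep-well plates, grouped by growth rate, and adjust exponential cells to an OD of about 0.3.
2. If the pretreatment disrupts the surface, run every strain with and without it, including expected negatives. EDTA, for example, releases lipopolysaccharide and disrupts S-layers, so it can expose the target in some strains and remove it in others.
3. Incubate 100 µL of cells with about 1 µM probe for 20 minutes. Wash twice in V-bottom plates, spinning at 3,000 × g for five minutes.
4. Include unstained and fluorescent-tag-only wells for every strain and condition, plus known positive and negative strains on every plate.
5. Collect 10,000 events per well, gate out debris and divide the median fluorescence by the matching tag-only value.
6. Set cutoffs beforehand using a dozen strains you have already scored. Above threefold for positive and below 1.5-fold for negative are reasonable starting points. Use untreated cells to define native binding, and call a strain negative only if both conditions are dark.
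7. Repeat on another day, and image intermediate or conflicting cases blind at fixed exposure.

Expect about two days per pass with both conditions once cultures are ready. Without a cytometer, use a plate reader and normalize to OD after washing, accepting lower sensitivity. For strains that clump, form chains or bind only at septa, automated imaging in glass-bottom plates is more dependable.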